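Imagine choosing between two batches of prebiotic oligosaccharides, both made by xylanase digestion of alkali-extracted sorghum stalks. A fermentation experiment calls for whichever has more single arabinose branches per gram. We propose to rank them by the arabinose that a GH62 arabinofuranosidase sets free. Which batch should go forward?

Measured release equals branch content multiplied by the fraction removed, so unequal fractions can reverse a ranking. With at least one GH62, that fraction depends on spacing, because arabinoses on consecutive xyloses of grass xylan fragments stay attached. There is a GH51 that frees these too. Therefore digest separate samples of each batch with each enzyme (2 μM, 24 h, 21 °C) and subtract enzyme-free blanks. This behaviour varies among laboratories, so verify it with known adjacent and isolated arabinose fragments. Once your GH51 strips both, choose the batch with the higher GH51 release.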